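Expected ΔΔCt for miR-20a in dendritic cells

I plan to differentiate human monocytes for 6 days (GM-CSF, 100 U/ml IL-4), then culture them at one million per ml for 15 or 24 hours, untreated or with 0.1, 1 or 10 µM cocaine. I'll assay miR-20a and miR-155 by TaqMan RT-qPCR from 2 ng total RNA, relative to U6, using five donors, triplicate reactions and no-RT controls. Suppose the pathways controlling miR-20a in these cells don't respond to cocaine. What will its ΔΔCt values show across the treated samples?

For each donor and time point, ΔCt is the Ct of miR-20a minus that of U6, and ΔΔCt is the treated ΔCt minus the untreated ΔCt. If cocaine leaves miR-20a regulation alone, those two ΔCt values should match.

Cell injury could still shift miR-20a relative to U6 without any specific regulation. However, cocaine generally needs concentrations approaching the millimolar range to kill cultured cells over a day. Your top dose of 10 µM is roughly a hundredfold lower, and the series spans approximately the blood levels found in users. Toxicity is therefore very unlikely to move either RNA in 15 or 24 hours. Baseline differences between donors cancel because each is compared with their own untreated cells.

The miR-20a ΔΔCt values will sit close to zero at all three doses and both times, giving a fold change of about 1. Expect individual values to scatter either way by roughly 0.3–0.5 cycles, with no consistent trend with dose or time.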